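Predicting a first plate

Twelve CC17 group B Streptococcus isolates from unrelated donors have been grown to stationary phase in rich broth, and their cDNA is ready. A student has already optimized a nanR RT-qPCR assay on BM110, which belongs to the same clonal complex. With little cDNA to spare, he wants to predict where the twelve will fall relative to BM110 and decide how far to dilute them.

The usual prediction is that clonal relatives will match BM110, but clonality does not guarantee shared methylation. Around 91% of CC17 isolates possess SagCOH1II, a restriction-modification system that bars incoming DNA and boosts nanR transcription by methylating upstream DNA. Its absence makes BM110 both easy to transform and as low in nanR as a deletion mutant.

Each independent isolate is thus a carrier with probability 0.91. The expected count is 12 × 0.91, so about eleven should exceed BM110. Since product doubles each cycle at full efficiency, F times more transcript lowers Cq by log2(F).

Prevalence does not supply F. To obtain it, identify carriers by PCR, confirm that their DNA resists an enzyme blocked by this methylation, and verify the motif upstream of nanR. Run cDNA dilution series on one carrier and BM110, then choose a dilution that keeps both in range.

Include both in every run and compare normalized expression by carriage, with isolates as replicates. Natural noncarriers are little studied, so seek another cause if one differs from BM110.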